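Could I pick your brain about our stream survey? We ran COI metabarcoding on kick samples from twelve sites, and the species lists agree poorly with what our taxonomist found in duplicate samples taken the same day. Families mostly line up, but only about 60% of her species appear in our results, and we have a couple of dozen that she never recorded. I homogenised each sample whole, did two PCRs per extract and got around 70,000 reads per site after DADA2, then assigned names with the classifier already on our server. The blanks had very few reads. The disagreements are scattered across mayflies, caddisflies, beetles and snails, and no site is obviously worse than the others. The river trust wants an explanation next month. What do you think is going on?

My best bet is the reference database behind your classifier. Agreement on families, with both missing and extra species across unrelated groups, suggests that you often detected the same animals but named them differently. Missing references, mislabelled records and outdated synonyms all do this.

Start by checking whether her missing species have references covering your amplicon in that database, and whether they pair up with your extras or unnamed sequences from the same genus and site. Standardise both lists to one checklist, then search your sequence variants against BOLD and GenBank. Accept species at roughly 98% identity or better when the plausible local alternatives are represented and none matches comparably, and otherwise report the genus. For disputed names, also check that the matching reference clusters with independently identified members of its species over your amplicon, since a mislabelled record can match perfectly. If that closes much of the gap, rerun everything against a curated regional library.

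Next likeliest is that some species yielded too few reads. In whole homogenates, large animals swamp small or rare ones, so compare the misses with her counts and their body sizes. Primer mismatch is more likely when an abundant species is consistently absent despite having a reference, as often happens with snails. Check that your filtering didn't remove them, then try a few extracts with deeper sequencing for rare species, or another degenerate primer pair, such as BF3/BR2, for mismatches. Next time, extract large and small animals separately.

Some disagreement will remain because duplicate kicks catch different rare species. DNA also picks up gut contents and young larvae that cannot be keyed, so see whether she recorded your extras at genus or family level. Your blanks make contamination unlikely.

For stubborn conflicts, ask now for ten to twenty of her specimens and Sanger barcode them, which tests the names directly and fills reference gaps within your deadline. Give the trust the agreement at family, genus and species level before and after reanalysis, and show whether both methods rank the sites similarly, since that probably matters most for their decisions.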